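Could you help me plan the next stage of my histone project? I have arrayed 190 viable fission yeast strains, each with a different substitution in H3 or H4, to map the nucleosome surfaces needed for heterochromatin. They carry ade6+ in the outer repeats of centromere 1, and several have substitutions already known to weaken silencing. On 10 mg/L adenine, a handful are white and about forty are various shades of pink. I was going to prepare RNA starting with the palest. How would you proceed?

I would let growth without adenine decide which strains get an RNA preparation. Your white strains will probably qualify anyway, but pink is a weak guide, possibly because mutations can change pigment without changing silencing.

Pin everything in quadruplicate onto adenine-free PMG containing the other required supplements, alongside wild type, clr4Δ and sir2Δ. Add a plate with adenine to reveal sick histone mutants. Allow about five days at 32°C, until sir2Δ separates from wild type.

Score strong growth as 1, intermediate as 2, slightly above wild type as 3 and wild type as 4. Take every 1 and 2, however red, and hold no places for pink strains.

With deletions, expect intermediate growth to be roughly four times richer in known silencing genes than intermediate colour. That estimate is thinly supported and may not transfer to substitutions. For each growth and colour class, therefore, divide known defective alleles by total strains, and extend your cutoff if known alleles keep appearing.

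Finally, confirm the substitutions by sequencing and look for at least doubled native centromeric transcripts by RT-qPCR.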